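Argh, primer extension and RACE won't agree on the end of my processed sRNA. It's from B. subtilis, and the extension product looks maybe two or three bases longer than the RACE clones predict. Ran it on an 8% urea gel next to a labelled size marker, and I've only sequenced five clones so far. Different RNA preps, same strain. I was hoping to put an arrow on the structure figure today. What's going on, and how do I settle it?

My bet is the marker, since differences in sequence and end chemistry can shift migration by two or three bases. In order of likelihood:

1. The sizing is off. Rerun beside a sequencing ladder made with the same labelled primer, which is the quickest test.
2. Reverse transcriptase added untemplated bases. Extend a synthetic RNA with the RACE end, and see whether it also runs long.
3. The ends really differ, perhaps through RNase J1 trimming or ligation bias. Use one RNA prep for both methods and sequence about 20 clones. Include a pyrophosphatase-treated sample if the transcription start is nearby, since triphosphate ends won't ligate.

If your strain lacks RNase J1, also try T4 polynucleotide kinase and ATP before ligation. Unligatable 5′ hydroxyl ends can lose two bases there, leaving a monophosphate, so RACE sees only the shorter form. Whether wild type does this is uncertain.

If your five clones agree, put the arrow there today, labelled as mapped by RACE. If they scatter, bracket the range.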